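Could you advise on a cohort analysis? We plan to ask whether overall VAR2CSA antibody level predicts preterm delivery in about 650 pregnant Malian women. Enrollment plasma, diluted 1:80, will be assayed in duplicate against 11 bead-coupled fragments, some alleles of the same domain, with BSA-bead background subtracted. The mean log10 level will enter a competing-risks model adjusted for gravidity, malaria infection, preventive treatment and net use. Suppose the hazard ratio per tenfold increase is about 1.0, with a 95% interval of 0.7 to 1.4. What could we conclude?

If your null result later proved misleading, I would first look at the averaging, which duplicates and BSA beads cannot check. An effect confined to one domain could be diluted, especially as domains with several alleles get extra weight. However, responses to VAR2CSA fragments tend to rise together with exposure, so a strong single-domain association would usually show partly in the mean. Hiding it would require a largely independent response or opposing effects. That is less likely, and it would not overturn your answer about overall level.

I would also consider that antibodies mark past placental infection as well as possible protection, so the two could cancel. Adjusting for gravidity and infection addresses much of this. What remains limits a causal interpretation, but matters little to your question about prediction.

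You could conclude that overall enrollment VAR2CSA antibody level shows no evidence of predicting preterm delivery beyond your covariates in this cohort. The interval is compatible with anything from a 30% lower to a 40% higher hazard per tenfold increase, so large associations are unlikely while modest ones remain possible. It would not show that domain-specific or adhesion-blocking antibodies are unprotective, which is a separate question.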